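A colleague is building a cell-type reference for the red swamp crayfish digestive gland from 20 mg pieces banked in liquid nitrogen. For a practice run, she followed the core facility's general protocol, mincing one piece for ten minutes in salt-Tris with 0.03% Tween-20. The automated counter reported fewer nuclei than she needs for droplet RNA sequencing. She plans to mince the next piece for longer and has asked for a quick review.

Reading that count as incomplete lysis could send her in exactly the wrong direction. The nuclei may have been released and then destroyed. In the corresponding shrimp organ, frozen tissue sheds its nuclei simply by thawing in buffer, after which Tween can damage them beyond use. Longer mincing would extend that exposure, and enzyme inhibitors should not be expected to offset it.

Her next practice piece should be processed with no detergent and no lysis incubation.

She will need a stock containing 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mixing 2 mL of it with 1.86 mL nuclease-free water and 20 µL of 2% BSA makes the mincing buffer. Stock diluted with an equal volume of water and brought to 40 U/mL RNase inhibitor serves as the wash.

The piece should stay on dry ice until it enters 1 mL of mincing buffer on ice. She should snip it finely with spring scissors for one minute, then pipette with a P1000 and a P200 in turn, for 30 seconds apiece. The suspension goes through 40 µm and then 20 µm mesh to catch channel-blocking debris. After rinsing the well and both meshes with another 1 mL of mincing buffer, she should add 3 mL of wash, pellet at 500 g for five minutes at 4°C, and resuspend in 400 µL of wash, or 20 µL per starting milligram.

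These are working settings with only qualitative support in shrimp, so she should inspect stained crayfish preparations made with and without Tween side by side. Smooth, free nuclei with little debris identify the better one. Torn or blebbing nuclei call for a lighter touch, while swelling warrants also trying the salts at stock strength. More disruption makes sense only if nuclei are still lodged in cells or tissue.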